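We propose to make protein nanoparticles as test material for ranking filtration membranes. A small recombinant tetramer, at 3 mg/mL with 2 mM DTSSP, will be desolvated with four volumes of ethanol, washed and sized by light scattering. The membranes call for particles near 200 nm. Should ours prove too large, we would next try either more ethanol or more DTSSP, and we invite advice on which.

Review: Both fallbacks keep a bond-forming reagent in the vessel during aggregation. Under those circumstances it can capture fleeting contacts and feed the growth that it was meant to halt.

Such capture probably explains why particles of a small tetramer get larger as DTSSP is raised during desolvation. More crosslinker should therefore take you further from the target, while the ethanol ratio has little influence. You might abandon a usable test material after trying both.

The next attempt, or better the first, should omit DTSSP from desolvation altogether. Keep the 4:1 ratio, harvest at 15,000 × g for 15 minutes, and sonicate into the original volume of amine-free buffer. Crosslink that suspension with 5 mM DTSSP for an hour at 4 °C, then quench with 30 mM Tris and wash. Roughly 180 nm is a reasonable expectation, though your protein may differ.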